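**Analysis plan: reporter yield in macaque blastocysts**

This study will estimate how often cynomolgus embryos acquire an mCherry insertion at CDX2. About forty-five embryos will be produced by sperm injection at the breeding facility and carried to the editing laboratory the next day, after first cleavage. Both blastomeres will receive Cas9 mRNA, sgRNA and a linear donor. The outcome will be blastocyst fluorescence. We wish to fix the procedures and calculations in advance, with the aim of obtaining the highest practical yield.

The next-day transport means that no embryo would be injected before the two-cell stage. That timing is advantageous in mice, but with these reagents at cynomolgus CDX2 it gives a much lower positive share than zygote injection. Four-cell injection gives the lowest share even when all blastomeres are treated, so a further delay toward genome activation is no remedy. Transport and injection will therefore move to the day of fertilization.

The mix will also include CasRx to knock down POLQ, on which microhomology-mediated end joining depends. This increases the reporter-positive rate in cynomolgus embryos by roughly 25 percentage points without altering the POLQ gene.

The procedure will be as follows.

1. The donor will be amplified by PCR with homology arms of approximately 800 bp, and then purified.
2. Each session will use 10 µl of RNase-free mix containing Cas9 mRNA (100 ng/µl), CDX2 sgRNA (50 ng/µl), donor (100 ng/µl), CasRx mRNA (100 ng/µl) and four POLQ guides (50 ng/µl each).
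3. Embryos will be examined six hours after sperm injection. Those with two pronuclei will be enrolled and injected with 1–3 pl.
4. Culture will be in HECM-9 at 37 °C under 5% CO2, with 5% FBS added from the eight-cell stage.
5. Every blastocyst will be scored for mCherry fluorescence.
6. Yield will be calculated as positive blastocysts divided by all injected embryos, so that arrested embryos count against it. It will be reported overall and for each egg collection.
7. Blastocysts per injected embryo and positives per blastocyst will be reported as secondary outcomes.

All enrolled embryos will be assigned to zygote injection with POLQ knockdown, and transport will be booked to reach the editing laboratory before the six-hour pronuclear check.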